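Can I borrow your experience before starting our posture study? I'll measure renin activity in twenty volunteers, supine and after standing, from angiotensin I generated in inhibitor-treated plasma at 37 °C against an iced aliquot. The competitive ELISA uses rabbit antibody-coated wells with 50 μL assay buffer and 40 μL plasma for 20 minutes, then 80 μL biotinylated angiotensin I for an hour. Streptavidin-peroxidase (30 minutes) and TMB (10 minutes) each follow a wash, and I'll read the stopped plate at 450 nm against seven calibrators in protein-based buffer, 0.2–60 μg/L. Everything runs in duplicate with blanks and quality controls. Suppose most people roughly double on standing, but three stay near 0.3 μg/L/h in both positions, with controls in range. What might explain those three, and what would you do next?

The biotinylated tracer catches my eye first, because volunteers may take biotin supplements, and those can upset streptavidin assays. But free biotin would need to meet the streptavidin to interfere. Your wells capture with antibody, and the plasma is washed away before streptavidin-peroxidase goes in. Even if a trace remained, it would lower the signal, which in a competitive assay reads as extra angiotensin I in both aliquots. So biotin doesn't explain these three.

Next I'd think about how low 0.3 is. Assuming you generate for one to two hours, that's roughly 0.3–0.6 μg/L of new angiotensin I, close to your bottom calibrator and obtained by subtracting two readings. A modest postural rise could be lost in the noise there, although a rise into the usual standing range would be obvious. With the controls in range and everyone else responding, I think these people most likely do have low renin.

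The ordinary causes are high salt intake, older age, beta-blockers, NSAIDs and liquorice, and some healthy people simply run low. Low-renin hypertension or primary aldosteronism is also possible, particularly if blood pressure is raised or potassium is low.

I'd first look at their raw results, checking that duplicates agree, the iced values are low, and the warm aliquots were incubated with everyone else's. Then I'd rerun them with a much longer generation, up to about 18 hours if your method supports it, alongside a normal responder. That brings the angiotensin I well onto the curve and shows whether there's a small postural response. Meanwhile, confirm their standing times and ask about medicines and diet.

If they remain suppressed, I'd arrange blood pressure, potassium, paired aldosterone and renin, and a 24-hour urine sodium, with clinical review of anything abnormal. Keep all three in the analysis as low-renin participants.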